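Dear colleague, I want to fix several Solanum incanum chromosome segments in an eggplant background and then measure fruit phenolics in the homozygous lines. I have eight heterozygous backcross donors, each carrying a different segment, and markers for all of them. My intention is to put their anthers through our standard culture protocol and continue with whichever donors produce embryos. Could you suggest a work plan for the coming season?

I would change your rule for keeping donors, since every rejection costs you a segment. In backcrosses with S. elaeagnifolium, some genotypes that make only callus on standard medium do make embryos when induced differently. Your wild parent is another species, so you will need to find out whether this carries over.

First, stain microspores from each donor and find the anther length richest in the vacuolate stage. The 5.5–6 mm used for elaeagnifolium material is just somewhere to start looking.

Next, pour your standard plates (120 g/L sucrose, with 2,4-D and kinetin at 5 mg/L each) and a second set made from 2.2 g/L MS including vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Please follow all of it. The benefit might come from the lower sugar or the missing 2,4-D, so merely adding zeatin riboside to your plates would not be the same test.

Refrigerate buds at 4 °C for a day, disinfect them, and put half the anthers from each on either medium. Give everything eight days at 35 °C without light, followed by 25 °C and a 16-hour day of diffuse light. Transfer at 15-day intervals onto 4.55 g/L R basal mix with 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.

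Keep separate embryo and callus counts at one and two months. Once embryos have cotyledons, grow them on the MS formula minus its hormone. Measure ploidy by flow cytometry, and genotype diploids to confirm that hardly any of the donor's heterozygosity remains. Your segment markers will then identify the carriers.

Where the second medium produces more embryos of microspore origin, use it for production and calculate numbers from your own recovery of plants. For the remaining donors, stay with standard plates and try to raise shoots from their callus before giving up a segment.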